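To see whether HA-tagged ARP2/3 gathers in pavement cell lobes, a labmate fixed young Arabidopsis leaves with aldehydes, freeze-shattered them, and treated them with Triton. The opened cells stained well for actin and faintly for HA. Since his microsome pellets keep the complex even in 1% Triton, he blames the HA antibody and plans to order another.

He should change the fixation first. ARP2/3 can wash out of aldehyde-fixed cells despite resisting Triton in microsomes. He should crosslink with fresh 400 µM MBS for 20 minutes, then fix for an hour with 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde. Both steps use PIPES–EGTA–magnesium buffer, pH 6.9, with 0.05% Triton and no Tris, glycine or thiols. Afterward, 0.1% Triton is tolerated. Substituting saponin is no established alternative. Evidence is limited, so he should compare staining with and without MBS, including untagged leaves.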